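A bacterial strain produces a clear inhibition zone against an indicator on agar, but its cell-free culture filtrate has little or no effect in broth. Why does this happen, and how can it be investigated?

Usually the filtrate is simply too dilute. A colony continuously releases inhibitor into a small patch of agar, whereas a filtrate supplies one dose that is diluted further in the assay. Many strains also produce more on surfaces or beside a competitor. Less often, the compound is unstable, sticks to cells or filters, or is volatile, or the zone reflects acidification or nutrient depletion.

Start by cutting cell-free agar from the zone and placing it on a fresh lawn. Alongside it, test filtrate in agar wells, both neat and concentrated 10 to 20 times by freeze-drying or solid-phase extraction. Include identically treated sterile medium, since concentrated salts and solvents can inhibit growth.

If the concentrate works, dose was the problem, so compare harvests at 24, 48 and 72 hours and use a lighter indicator inoculum, around 100,000 cells per mL. If only the plug works, extract producer plates with methanol or ethyl acetate, or freeze and thaw the agar and collect the liquid, which is gentler on proteins.

If neither works, try a pellet extract, a low-binding filter and coculture across a membrane. Buffered agar tests for acid, catalase for peroxide, added iron for siderophore competition, and a divided plate for volatiles. Once you have an active preparation, loss of activity after proteinase K treatment points to a bacteriocin or another peptide.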